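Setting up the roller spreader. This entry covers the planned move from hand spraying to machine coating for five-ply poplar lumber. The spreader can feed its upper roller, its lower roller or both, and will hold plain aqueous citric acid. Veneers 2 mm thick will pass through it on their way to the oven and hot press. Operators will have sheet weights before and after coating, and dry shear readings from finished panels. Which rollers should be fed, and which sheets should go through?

1. Feed only the upper roller, and keep the lower one clean. Running every sheet between two wet rollers would put treated faces together. In poplar bonded with citric acid alone, two equally treated faces delaminate severely, while a treated face bonds well to an untreated one.
2. Fill with 50% solution and adjust the spread to about 134 g/m², calculated as wet weight gain divided by the area of one face. This dose works when sprayed, so roller application needs the check in step 7.
3. Coat four sheets and mark their wet sides, so that they can be oriented later. Leave the fifth bare.

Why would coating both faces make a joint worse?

The cause is unknown, and the failure itself rests on a brief, unquantified observation. Two full coats change both where the acid sits and how much is present, so either could be responsible. You therefore cannot count on two half coats, or on one heavier coat. The single coat works under either explanation.

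4. Dry the veneers at 60 °C for 6 hours to remove water added in coating.
5. Stack the four sheets marked side up with parallel grain, and cover them with the fifth. Each joint now has one treated face.
6. Press at 180 °C for 20 minutes: 5 at 1.5 MPa, 10 at 3.0 MPa, 2.5 at 1.5 MPa and 2.5 at 0.5 MPa. Dark brown bond lines are normal.
7. Inspect trial panels for delamination and test dry shear against the 1 N/mm² minimum. If plies part, check for a flipped sheet before altering anything.
8. Before approving both rollers, press one-face, two-face and split-dose panels identically and compare them. The split uses 67 g/m² per face, to separate placement from quantity. Unless two coated faces bond equally well, leave the lower feed off.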